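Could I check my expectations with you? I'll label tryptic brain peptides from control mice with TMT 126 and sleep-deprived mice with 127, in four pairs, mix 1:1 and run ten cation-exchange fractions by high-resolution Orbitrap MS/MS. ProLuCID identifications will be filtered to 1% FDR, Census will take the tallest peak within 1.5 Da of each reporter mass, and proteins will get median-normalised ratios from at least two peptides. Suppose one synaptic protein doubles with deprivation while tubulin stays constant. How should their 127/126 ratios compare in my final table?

At first sight, I'd expect a 127/126 ratio near 2 for the synaptic protein, perhaps a little lower from co-isolated peptides, and near 1 for tubulin. The choice of software wouldn't normally change that much, provided that it reads the two reporters separately.

But does it here? The reporters sit at about m/z 126.13 and 127.13, only 1 Da apart, and Census is taking the tallest peak within 1.5 Da of each. The 126 window runs from about 124.6 to 127.6, and the 127 window from about 125.6 to 128.6, so each contains both reporters. The Orbitrap resolves them easily, but the extraction rule will assign the taller one to both channels. If the synaptic protein gives intensities of 100 and 200, the software records 200 and 200. For tubulin, whichever peak happens to be slightly taller is also entered twice. Median normalisation, multiple peptides and the 1% FDR filter cannot restore the lost difference.

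So with these settings, both proteins will come out at essentially 1, as will nearly everything else, with suspiciously little scatter across your four pairs. Narrow the tolerance to about 20 ppm, roughly 0.003 Da, around the exact masses of your reporters. The raw spectra are unaffected, so any existing runs only need re-extraction. You should then see tubulin near 1 and the synaptic protein approaching 2.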